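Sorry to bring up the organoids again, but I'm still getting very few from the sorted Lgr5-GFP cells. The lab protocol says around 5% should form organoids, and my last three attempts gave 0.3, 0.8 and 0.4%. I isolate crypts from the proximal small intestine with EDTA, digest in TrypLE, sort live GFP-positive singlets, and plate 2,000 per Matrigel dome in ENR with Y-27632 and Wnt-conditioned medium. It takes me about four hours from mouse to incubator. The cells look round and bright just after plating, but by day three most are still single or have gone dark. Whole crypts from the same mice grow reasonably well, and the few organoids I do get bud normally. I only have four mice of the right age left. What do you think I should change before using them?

My first suspect is weak Wnt-conditioned medium. Whole crypts bring their own Paneth cells and grow without added Wnt, whereas single stem cells depend on what you supply, so healthy crypt cultures don't clear that reagent. I'd test this on cells from your existing organoids before using another mouse.

These are the changes I'd make, in order:

1. Strengthen the niche signals. Add 3 µM CHIR99021 and 1 mM valproic acid for the first four to six days, then return to ENR for budding. Use a fresh batch of Wnt medium at 50%, ideally checked in a reporter assay, or a Wnt surrogate, along with fresh R-spondin. Jagged-1 peptide at 1 µM in the Matrigel is another way to support Notch.
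2. Reduce handling damage. Cells can look bright at plating and already be committed to dying. Keep 10 µM Y-27632 in the digest, sort buffer and collection medium, and for the first three days of culture. Add DNase, check the TrypLE digest every few minutes, and stop while some doublets remain. Otherwise keep everything cold, and aim for under three hours.
3. Sort only the GFP-high cells. Dim cells are largely progenitors that have inherited GFP and rarely form organoids, so take roughly the brightest quarter of the positives.
4. Make the sort gentle. Ask for a 100 µm nozzle at about 20 psi, collect into complete medium in coated tubes, and plate immediately.

For the rehearsal, dissociate organoids and compare your current medium, fresh Wnt, and fresh Wnt plus CHIR99021 and valproic acid, each with sorted and unsorted single cells. Rescue by medium points to signaling, while poor growth only after sorting points to the sorter. If everything fails, shorten the digest.

Then use one mouse to compare GFP-high and GFP-low cells in the best condition, counting at day seven. Bank crypt cultures from it as well. If fresh cells remain poor, those give you a renewable source of Lgr5-GFP cells, provided your experiment allows cultured material.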